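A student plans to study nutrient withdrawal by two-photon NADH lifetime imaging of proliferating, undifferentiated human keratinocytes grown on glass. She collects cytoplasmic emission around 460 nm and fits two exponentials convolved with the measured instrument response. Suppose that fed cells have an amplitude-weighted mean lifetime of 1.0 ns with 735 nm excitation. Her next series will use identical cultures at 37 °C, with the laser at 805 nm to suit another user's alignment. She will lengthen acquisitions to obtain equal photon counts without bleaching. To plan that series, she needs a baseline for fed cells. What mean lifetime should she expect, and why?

Should the lifetime depend on excitation wavelength? For one fluorophore in one environment, it usually does not. That would suggest 1.0 ns again. But the number only carries over if the same molecules supply the photons.

Do they? NADH is excited well at 735 nm. By 805 nm, its two-photon absorption has fallen steeply. Any emitter that fades less will take a larger share of the signal.

What else could emit here? Flavins are excited at 805 nm, but they emit mainly above 500 nm. A channel near 460 nm should reject most of that. Cultures on glass have no dermal collagen, and second harmonic light would fall near 402 nm anyway.

What about keratin? It is tempting to think it matters only in cornified layers. Yet proliferating keratinocytes are already rich in keratins 5 and 14. These fill the cytoplasm she is measuring. Keratin fluorescence overlaps the NADH channel, and its excitation extends to longer wavelengths. I therefore expect its share to rise at 805 nm.

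Which way would that move the mean? Keratin has a mean lifetime of very roughly 1.5 ns. Free NADH, near 0.4 ns, is what keeps the cellular average low. Diluting that contribution should lengthen the mean. A two-exponential fit could still look good, with keratin passing for bound NADH.

Would equal photon counts fix this? No, they restore precision but leave the mixture unchanged.

I would expect a baseline above 1.0 ns, tentatively around 1.3 to 1.5 ns, with no change in metabolism. I am moderately sure of the direction and less sure of the size. The response to nutrient withdrawal may also look weaker. She should measure the same fed cells at both wavelengths first, and keep the series at 735 nm if the shift appears.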